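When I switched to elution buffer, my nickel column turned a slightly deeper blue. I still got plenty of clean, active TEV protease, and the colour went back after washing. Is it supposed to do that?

Yes, that's normal. Imidazole in the elution buffer binds to the immobilized nickel, replacing water and displacing your His-tagged protein. This changes the wavelengths the nickel absorbs, so the resin looks a deeper blue. Washing out the imidazole reverses it, just as you saw.

With plenty of clean, active TEV, you have nothing to change, and the column is fine to reuse. Rinse it with about five column volumes of water and store it in 20% ethanol.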